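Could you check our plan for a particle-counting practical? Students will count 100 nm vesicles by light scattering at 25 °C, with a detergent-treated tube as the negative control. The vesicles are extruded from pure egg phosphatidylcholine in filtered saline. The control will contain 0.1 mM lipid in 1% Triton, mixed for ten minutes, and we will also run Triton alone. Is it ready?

You are trusting a treatment to remove a signal, which goes wrong when some detectable part withstands it. Collagen IV, for example, remains prominent in mass spectra after collagenase digestion, probably through its resistant ends. Similarly, cell-derived vesicle pellets given brief Triton before CFSE labelling and size exclusion can still light up cells almost fully, perhaps through unlysed vesicles or protein aggregates.

That requires something able to persist as a particle. Your vesicles are fluid, protein-free bilayers, and 1% Triton is about 16 mM, or some 160 molecules per lipid. These are textbook conditions for complete conversion to micelles far smaller than the vesicles.

Run it as written. Mix for the ten minutes, keep the instrument settings constant, and expect vesicle-sized counts to fall to the Triton-only level.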